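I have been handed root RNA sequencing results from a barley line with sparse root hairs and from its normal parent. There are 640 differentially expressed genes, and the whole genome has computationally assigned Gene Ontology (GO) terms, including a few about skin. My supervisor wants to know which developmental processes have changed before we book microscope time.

Enrichment can only find processes whose labels survive my cleanup. If I deleted non-plant terms with their descendants, I could erase the answer. Epidermis development has been marked as absent from green plants, yet epidermal cell fate specification, beneath it, is curated for root genes.

I will therefore start from experimentally supported terms across green plants, since barley alone offers too few. I will add plant-only terms and all ancestors, noting what introduced each. Wherever a taxon constraint objects, I will read the annotations, keep real plant processes, reject apparent predictions carrying manual evidence codes, and recompute the ancestors.

Each barley prediction outside that set then moves to the most specific allowed ancestor on every upward path, with the original saved. I must treat the 640 genes and the expressed background identically before testing enrichment.

Before we book anything, I will justify any lost experimental annotations, trace remaining animal labels, and scan the exclusions for valid functions. The remapped labels remain hypotheses, so I will note which hits depend on them.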